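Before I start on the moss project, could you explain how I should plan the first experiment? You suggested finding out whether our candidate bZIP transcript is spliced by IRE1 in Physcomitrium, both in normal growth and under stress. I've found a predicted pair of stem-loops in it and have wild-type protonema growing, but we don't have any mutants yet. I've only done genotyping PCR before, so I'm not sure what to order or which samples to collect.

Start with RT-PCR on wild type to see whether the predicted intron is removed. Order an RNA kit, DNase, reverse transcriptase, DTT and primers flanking both stem-loops within one exon, giving about 150 to 200 bases.

Float week-old protonema in liquid medium with or without fresh 2 mM DTT, and collect three independent cultures of each at 1 and 4 hours. Also collect some straight from the plate for normal growth. Blot about 50 to 100 mg dry and freeze it in liquid nitrogen.

Make cDNA, then amplify as for genotyping, with water, no-RT and genomic DNA controls. On 3 to 4% agarose, look for a band roughly 20 to 30 bases shorter and sequence it. PCR across the stem-loops might create a faint false band, so only trust one clearly stronger than in genomic DNA giving similar full-length yield. Order BiP primers too, to confirm the stress worked. Proving IRE1 dependence will need knockouts later.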